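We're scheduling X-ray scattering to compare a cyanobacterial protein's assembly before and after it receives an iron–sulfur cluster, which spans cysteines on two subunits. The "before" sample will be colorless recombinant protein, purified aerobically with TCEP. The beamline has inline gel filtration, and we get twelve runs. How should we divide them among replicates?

Aggregates are the usual fear, but inline filtration should separate those. What replication can't fix is a control that has picked up the treatment's equivalent, which makes the treatment look ineffective every time. Iron-limited *Pseudomonas putida*, for example, makes so much of its iron-gathering pigment that adding more fails to reveal the pigment's ability to induce itself.

I suspect stray metal could similarly preempt your cluster, giving dimers in both samples and suggesting that loading doesn't affect assembly.

Colorless scaffolds can purify as dimers, apparently metal-linked, so establish your true "before" state at home. Try overnight stripping at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and size a folded mutant lacking the bridging cysteines. Remove the chelator and test whether anaerobic cluster addition pairs any resulting monomer. Then allot three runs each to untreated, stripped, mutant and freshly reloaded protein.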